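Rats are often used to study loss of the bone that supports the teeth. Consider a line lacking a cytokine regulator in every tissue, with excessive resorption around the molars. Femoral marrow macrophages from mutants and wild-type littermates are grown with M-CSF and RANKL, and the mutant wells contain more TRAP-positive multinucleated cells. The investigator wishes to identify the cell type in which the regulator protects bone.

A quick verdict of "osteoclast precursors" could assign the gene to cells in which it does nothing relevant. Precursors from a mutant rat may arrive already primed or enriched by their surroundings. That alone could generate the full difference, and additional rats would repeat it.

Instead, remove the gene after isolation. Without a conditional allele, divide each wild-type macrophage preparation between Cas9 with targeting guides and Cas9 with a neutral-site guide. Confirm protein loss and viability, then replate equally. Use M-CSF alone and with several RANKL doses, including a submaximal one. Measure osteoclast number, secreted TRAP and mineral resorption. Calculate targeted minus control within each rat, and compare the mean and confidence interval with the original mutant excess.

A matching increase supports action within the lineage. Efficient deletion with a precise null result points towards other cells, although early developmental roles and roles needing signals absent from culture remain possible.

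Evidence for such carry-over comes from one mouse kinase family, so its frequency in rats is unknown. This comparison checks the gene at hand.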